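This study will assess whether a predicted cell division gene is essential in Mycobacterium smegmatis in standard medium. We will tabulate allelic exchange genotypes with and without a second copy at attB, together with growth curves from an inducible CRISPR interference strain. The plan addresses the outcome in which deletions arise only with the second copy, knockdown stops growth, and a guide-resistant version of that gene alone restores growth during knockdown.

We will report the gene as essential in the medium tested. Had recovery in the two-copy strain been our sole evidence, we would first have tried exchanging that copy for an empty vector, since deletions obtained that way can prove viable without it. Here, growth arrest on depletion demonstrates the requirement directly, and rescue by the single gene excludes effects on its neighbours or other targets as the explanation. We will therefore present the knockdown and rescue curves as the primary evidence, attach the colony counts, and schedule no vector exchange.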